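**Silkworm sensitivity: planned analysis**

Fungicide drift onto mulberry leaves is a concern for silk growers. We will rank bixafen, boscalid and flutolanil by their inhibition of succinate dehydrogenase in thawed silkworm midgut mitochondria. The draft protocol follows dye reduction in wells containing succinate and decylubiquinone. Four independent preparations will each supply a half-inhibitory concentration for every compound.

The wells contain decylubiquinone, which alters bixafen inhibition in freeze-thawed honeybee mitochondria and HEK293 cells. If that extends to silkworms, our ranking could depend on the mixture.

We will first follow succinate-driven cytochrome c reduction, which needs no extra quinone. Each compound, near half inhibition, will be replicated alongside solvent controls at zero and 80 µM decylubiquinone, subtracting malonate-blocked background. Glycerol-3-phosphate reactions will screen for inhibition downstream at complex III. Where percent inhibition holds steady, this assay may include quinone. If it moves, we will rank all three without it.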